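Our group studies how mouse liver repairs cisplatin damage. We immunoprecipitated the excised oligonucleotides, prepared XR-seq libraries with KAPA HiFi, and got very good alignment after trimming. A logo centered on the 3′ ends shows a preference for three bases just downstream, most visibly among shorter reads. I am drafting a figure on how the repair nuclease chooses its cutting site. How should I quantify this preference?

Most people would drop the shortest reads and compare the remaining ends with random genomic sites. That can preserve an artifact. When a fragment misses 3′ ligation, KAPA HiFi may still copy it from a primer bound to insert bases resembling the beginning of the adapter. The trimmer deletes those bases, so the end moves toward the adduct and they turn up downstream in your logo. Such reads align cleanly and overlap genuine reads in length.

Start by comparing your motif with the adapter's first three bases. Then align with mismatches permitted and choose a working range from your length distribution, as dipyrimidine scoring applies only to ultraviolet damage.

Fetch the three genomic bases following each read, taking the reverse complement of the lower-coordinate flank for minus-strand alignments. Length by length, calculate the proportion that match the adapter's first three bases, and divide by the product of the three background base frequencies. Chance is usually around 1–2%. Ratios near one mean no filter is needed, whereas ratios that climb in shorter reads point to mispriming.

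In that case, remove every matching read, however long it is, before counting incisions. Adding three bases back will not rescue it, because more may have been lost. Remove matching sites from the background as well, or the real cuts you discarded will appear as a depletion.

Look next at reads matching only the first two adapter bases. Some excess may remain, but leave them in, since excluding them sacrifices too much good data.

Finally, redraw the logo and distrust anything that still resembles the adapter. The deamination check used for cyclobutane dimers does not work for cisplatin, so your evidence rests on the flanks and cannot prove any single read misprimed. Hold off on claiming nuclease specificity until you have seen the filtered result.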